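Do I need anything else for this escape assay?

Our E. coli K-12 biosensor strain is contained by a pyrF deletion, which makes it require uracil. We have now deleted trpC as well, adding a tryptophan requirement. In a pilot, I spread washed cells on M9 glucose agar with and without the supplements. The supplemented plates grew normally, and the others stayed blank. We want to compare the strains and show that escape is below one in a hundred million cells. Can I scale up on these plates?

Yes, your usual plates suit this measurement.

Ordinary agar can undercount escape when a strain depends on a cell-wall precursor such as D-alanine or diaminopimelate. Those escapees probably have weak walls and burst, which is why such strains also need testing on a sucrose and magnesium medium. Your deletions block pyrimidine and tryptophan synthesis and leave the wall-precursor pathways intact, so that reason for adding protective agar is absent.

1. Pour M9 glucose plates with both supplements at your normal concentrations for viable counts. Make selective plates lacking uracil, lacking tryptophan, and lacking both. Stay with defined medium, because LB would supply the missing nutrients.

2. Grow several independent cultures of the parent and the double mutant. Wash them well to remove carried-over supplements.

3. Spread dilutions on the supplemented plates and concentrated cells across several plates of each selective type. Incubate at 37°C and keep checking until the counts are stable, allowing for slow growth on M9.

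4. Restreak any colonies on the same selective agar to exclude growth supported by carryover or neighboring cells.

5. Divide confirmed escapees by viable cells plated. If there are none, report three divided by cells plated as the 95% upper bound. Your target needs more than 3 × 10⁸ cells per condition. Plating 10⁹ without finding an escapee would give a bound of 3 × 10⁻⁹.

6. Report frequencies with confidence intervals, and strain ratios where the counts allow them. If both strains give zero, both can meet your target, but you cannot say which is better.

Test each requirement again if you delete another gene or switch hosts. Also check persistence wherever the sensor will be used, since real samples may contain either nutrient. For the plate assay, go ahead and scale up.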